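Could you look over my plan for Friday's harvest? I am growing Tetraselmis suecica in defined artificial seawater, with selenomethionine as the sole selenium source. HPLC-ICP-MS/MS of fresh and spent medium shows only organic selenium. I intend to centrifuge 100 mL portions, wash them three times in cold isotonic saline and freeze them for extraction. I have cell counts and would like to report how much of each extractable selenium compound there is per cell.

A rushed result would overstate cellular selenomethionine if medium remained in the pellet, or understate every compound if cells were poured away. Your three washes and a recount address those ordinary risks.

A further difficulty arises when algae are grown in selenite. It can stay on their surfaces through saline rinses and then pass for intracellular selenite, which is why such cultures need 25 mM phosphate in each wash. You supplied only selenomethionine, and your spent medium shows no selenite either. That source of error is absent, so keep your saline.

On Friday, centrifuge the cultures cold and remove the medium carefully. Resuspend gently in chilled saline matched to the medium's osmolality, and complete your three washes. Count an aliquot of the final suspension before the last spin, then freeze the pellet promptly in liquid nitrogen. Extract alongside a procedural blank and quantify against standards. For each compound, multiply the blank-corrected concentration by the extract volume and divide by the number of cells in the pellet.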